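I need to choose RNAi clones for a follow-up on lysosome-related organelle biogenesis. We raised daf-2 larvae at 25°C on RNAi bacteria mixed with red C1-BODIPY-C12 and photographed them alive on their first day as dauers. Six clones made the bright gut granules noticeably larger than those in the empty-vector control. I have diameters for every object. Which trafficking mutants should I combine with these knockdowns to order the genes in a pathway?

Hold off on those combinations, because your hits may affect fat storage. This dye favours gut granules in late non-dauer larvae, whereas most bright, round objects in fresh daf-2 dauers are lipid droplets. You could end up building a pathway for the wrong organelle.

1. Repeat the six knockdowns and the empty vector in daf-2 and in daf-2; glo-4, which lacks gut granules. This is the deciding experiment.
2. Supply dye from L1 and image at dauer day 0, about 48 hours after the shift to 25°C, using identical settings. Keep the timing equal, since droplet size changes during dauer entry.
3. If the enlarged objects remain in the glo-4 background, gut granules contribute little. Look for CGI-58::GFP around the red objects as positive evidence for droplets, then direct your follow-up towards lipid storage and breakdown.
4. If a clone's bright objects vanish with glo-4, they were probably gut granules, and that clone remains a candidate for your trafficking experiments.

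The evidence for the dauer assignment is limited and qualitative, so let your own comparison settle the choice.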